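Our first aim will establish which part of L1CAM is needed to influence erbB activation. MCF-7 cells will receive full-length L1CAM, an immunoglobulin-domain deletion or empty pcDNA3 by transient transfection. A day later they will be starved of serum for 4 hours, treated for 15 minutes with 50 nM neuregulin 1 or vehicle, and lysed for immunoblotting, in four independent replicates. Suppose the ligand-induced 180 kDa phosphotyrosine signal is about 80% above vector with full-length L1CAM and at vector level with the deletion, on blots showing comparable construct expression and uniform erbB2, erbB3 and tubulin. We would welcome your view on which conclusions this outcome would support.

Let's put the three lanes side by side and ask what else differs between them. If L1CAM raised the amount of erbB3, we could get more phosphotyrosine with no change in how each receptor behaves. At a near-saturating 50 nM neuregulin, we would need roughly 80% more receptor to explain the whole effect that way, and the blots show uniform erbB2 and erbB3. Could untransfected cells be masking a rise? They dilute the receptor and phosphotyrosine signals alike, because both come from the same lysate. A small undetected difference is possible, but it is unlikely to account for this result.

Next we compare the two constructs. Empty vector controls for transfection but not for making an extra membrane protein. The deletion, expressed at a comparable level, largely covers that burden and gives no enhancement. However, equal total expression does not guarantee equal surface delivery, and a mutant trapped in the endoplasmic reticulum would also look inactive. It would have to be largely absent from the surface to lose the whole effect. Removing whole, independently folding domains while keeping the signal peptide and membrane anchor usually permits export, so we would not make retention our leading explanation. Surface biotinylation or staining of unpermeabilised cells would confirm delivery.

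We would therefore conclude that full-length L1CAM enhances neuregulin-induced phosphorylation of the 180 kDa band, consistent with erbB2/erbB3 activation, without increasing total receptor, and that the deleted immunoglobulin region is required for this enhancement. That answers the aim as posed. We would describe it as a larger response at this dose and time, since sensitivity requires a dose-response curve. Whether the region is sufficient, whether it binds the receptors directly and which erbB carries the extra phosphate remain questions for follow-up experiments.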